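To assess macrophage migration, immunologists often count the cells gathered in a mouse's abdominal cavity after several days of inflammation. Animals with sluggish cells can nevertheless score normally, possibly because reduced recruitment is offset by reduced departure.

To assess bacterial survival, microbiologists count organisms inside macrophages bathed in antibiotic. An isolate that frequently exits alive is killed outside, and is wrongly scored as easy for macrophages to destroy. Neither census accounts for those that leave.

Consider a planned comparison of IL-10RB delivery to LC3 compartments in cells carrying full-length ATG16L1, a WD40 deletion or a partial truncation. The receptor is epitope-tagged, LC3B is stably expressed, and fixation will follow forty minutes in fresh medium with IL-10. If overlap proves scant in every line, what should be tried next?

This is another census, and it will undercount any population with a rapid exit. The LC3 compartment stands in for the cavity or the macrophage, and the receptor for its occupants. Ligand alone gives little overlap, probably because occupancy is brief, so the result would not show that delivery is absent. Unlike escaped bacteria, past encounters cannot be plated, and the exit must be slowed instead.

Repeat with bafilomycin A1, beginning with 75–100 nM for one to two hours, followed by about 50 ng/ml IL-10 plus drug for thirty minutes. V-ATPase-driven LC3 lipidation needs the WD40 domain and is blocked by this treatment, whereas IL-10RB overlap rises and its WD40 dependence appears. Provided that the controls separate, express the truncation's overlap as (truncation − deletion)/(full-length − deletion).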